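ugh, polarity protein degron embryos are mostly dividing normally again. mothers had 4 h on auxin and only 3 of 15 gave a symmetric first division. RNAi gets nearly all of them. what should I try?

I'd suspect weak germline TIR1 first. Check the driver, because somatic lines such as the usual eft-3 one do little to maternal protein, and germline transgenes can silence. You want a sun-1, mex-5 or gld-1 driver, with both TIR1 and the degron homozygous. If TIR1 has a fluorescent marker, look for it in the gonad of untreated animals, and thaw a fresh stock if it has faded.

Next is exposure. Four hours is often enough, but a stable cortical pool can take longer, and the protein is best cleared before the eggshell forms. Put L4s on fresh 4 mM auxin plates with thin lawns for 20 to 24 hours in the dark, and dissect straight off the plate. If they become sterile, start with young adults for 8 hours.

Less likely, an isoform escapes your tag but is hit by RNAi. Check the gene model, and retag a shared exon if so.

To separate these, compare untreated, 4 hour and overnight mothers, imaging the protein in oocytes and zygotes if it's fluorescent. Unchanged signal points to TIR1 or bad plates, which a known working degron strain will distinguish. Improvement overnight means timing. No signal with normal divisions suggests an untagged isoform or a small but sufficient remnant.

If it stays weak and you use wild-type TIR1, try the other auxin (IAA or K-NAA) at 4 mM with its own vehicle control before retagging. Either can give the stronger phenotype in larvae, though that may not hold in embryos.

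If you need embryos soon, combine 24 hours of feeding RNAi with auxin.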